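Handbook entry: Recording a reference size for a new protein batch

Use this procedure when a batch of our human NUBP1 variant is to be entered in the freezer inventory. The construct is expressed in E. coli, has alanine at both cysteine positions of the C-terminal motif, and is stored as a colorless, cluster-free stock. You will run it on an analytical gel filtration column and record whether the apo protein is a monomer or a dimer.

1. Confirm the construct against its sequencing record. Wild-type NUBP1 can purify as a dimer with essentially no cluster, so its apo size is assigned only after comparing chelated protein, a cysteine mutant and cluster add-back. That dimer requires the C-terminal cysteines. Our variant lacks both and is a folded monomer as purified, so overnight chelation would add nothing.

2. Equilibrate the column in buffer containing 5 mM DTT and run the size standards. The DTT keeps the remaining cysteines reduced, and the standards relate elution volume to apparent mass.

3. Spin an untreated aliquot and inject the supernatant. Spinning removes particles that could clog the column. Note the loading concentration so that later batches can be run the same way.

4. Plot the logarithm of each standard's mass against its elution volume, and read off the mass of your peak. Divide by the calculated chain mass, including any tag. Expect a ratio near one, with some allowance for shape.

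5. Enter this as-purified value in the inventory as the variant's apo size.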